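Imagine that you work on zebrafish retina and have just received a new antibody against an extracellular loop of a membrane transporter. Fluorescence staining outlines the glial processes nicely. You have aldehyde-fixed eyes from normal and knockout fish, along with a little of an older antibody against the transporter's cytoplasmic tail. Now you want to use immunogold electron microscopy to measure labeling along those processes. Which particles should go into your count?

You cannot decide until you have seen which side this antibody labels in this preparation. The immunogen gives you only a prediction. Consider K57/1, an antibody raised against an extracellular loop of Kv4.2. In aldehyde-fixed rodent brain, its specific label lies on the cytoplasmic side, for reasons nobody has established. That is narrow, qualitative evidence, and your antibody may well behave as predicted. But if you count only outside, you could throw away the real signal.

So begin with a permeabilized pilot, even though your epitope is supposedly exposed. Find membranes cut cleanly across, and tally gold on both sides. Process the tail antibody alongside it, comparing side and distribution.

Next, use a technique with different weaknesses. Peroxidase product diffuses, but it tells you which compartment is labeled. Then treat the knockout eyes identically, with an independent glial marker so that you know you are inspecting the right cells.

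If the gold lies inside, matches the tail antibody and disappears in the knockout, accept it. Build your counting rule on whichever side you have validated.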